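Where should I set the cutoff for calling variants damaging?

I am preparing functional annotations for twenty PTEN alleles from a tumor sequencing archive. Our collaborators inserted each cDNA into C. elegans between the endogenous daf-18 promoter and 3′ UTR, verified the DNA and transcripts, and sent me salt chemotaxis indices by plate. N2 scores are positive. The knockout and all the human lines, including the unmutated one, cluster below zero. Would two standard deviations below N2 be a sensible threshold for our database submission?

That threshold would label normal PTEN as damaging, along with any harmless variants in your set. Your reference does not rescue, so these scores cannot classify alleles.

They also don't show that worms are unsuitable. PTEN in that native arrangement can act as a knockout despite correct DNA and mRNA, possibly because too little protein is made.

Ask your collaborators to remake the reference as a single copy with the daf-18 promoter, GFP::T2A, in-frame PTEN ending in a stop codon, and the unc-54 3′ UTR. They should leave the loxP-flanked neomycin resistance and pharyngeal GFP cassette in place after it. That combination supports rescue, but whether the UTR change would suffice alone is unknown.

Have them run it beside N2 and a matched null on one day, with plates as replicates. Once it is convincingly separated from the null, they can remake the twenty alleles in that layout, adding G129E as an inactive control. Judge each against the humanized reference, because rescue may stop short of N2. Hold the submission until then.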